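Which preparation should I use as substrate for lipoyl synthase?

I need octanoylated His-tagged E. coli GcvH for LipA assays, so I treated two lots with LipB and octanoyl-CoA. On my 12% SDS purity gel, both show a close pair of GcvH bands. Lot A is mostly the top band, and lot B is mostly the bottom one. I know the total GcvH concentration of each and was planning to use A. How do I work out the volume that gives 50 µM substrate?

Going ahead with A would probably give LipA mostly apo protein and make a good enzyme look inactive. The octanoylated form of this GcvH is the bottom band, so B is your likely choice.

Heavier need not mean slower for a small acidic protein with weak SDS binding. Despite gaining just 126 Da, octanoyl-GcvH runs clearly ahead on 12% SDS-PAGE. Switching to a 12% native gel would only make the pair harder to distinguish.

Put a sample of each lot into SDS loading buffer at 1× and rerun them next to untreated GcvH, which should align with the top band. Calculate f = bottom / (top + bottom), excluding any LipB. Your usable stock concentration is f × total GcvH, so the volume to add is 50 µM × assay volume / (f × total GcvH in µM).

Treat f as approximate until you calibrate with known mixtures. Since your LipA work depends on it, confirm B by intact mass and check its composition by C18 HPLC at 220 nm, where apo elutes first.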